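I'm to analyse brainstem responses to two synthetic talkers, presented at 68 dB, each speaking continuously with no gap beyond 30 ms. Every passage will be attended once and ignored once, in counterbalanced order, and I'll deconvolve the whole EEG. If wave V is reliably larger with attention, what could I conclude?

I'd be assigning a source by its lag, and deconvolution can carry slow responses from elsewhere into an early window. That requires events to evoke them. In ordinary narration, pauses of even 500 ms trigger attention-dependent cortical offset and onset responses, shifting the baseline across zero lag. That is why one zeroes the EEG during either talker's long pauses.

These talkers never stop for more than 30 ms, so there is nothing to mask. Identical passages also exclude story differences, which balancing voices wouldn't do.

I'll deconvolve the intact EEG and compare the 4–9 ms maxima as usual. A reliable increase would be evidence that attention affects wave V with these stimuli.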